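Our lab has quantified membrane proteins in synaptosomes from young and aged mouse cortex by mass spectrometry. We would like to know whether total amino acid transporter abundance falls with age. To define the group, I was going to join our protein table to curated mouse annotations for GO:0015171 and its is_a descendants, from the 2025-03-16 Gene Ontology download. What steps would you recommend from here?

Cortical synaptosomes are rich in AMPA and NMDA receptors, and that matters with this particular download. It puts their term, glutamate-gated ion channel activity (GO:0004970), below amino acid transporter activity. These receptors bind glutamate and let inorganic ions through, so a loss of receptors with age could appear in your analysis as a loss of transporters. Using curated records gives no protection, because curators assigned the right term and the hierarchy misplaces it.

First, lay out GO:0015171 and every is_a descendant alongside its definition and the proteins annotated directly to it.

Second, test each term that contributes a protein by asking whether it describes an amino acid being carried across a membrane. When the answer is doubtful, climb its parent links to see where the meaning changes.

Third, strike GO:0004970 and everything beneath it from the term list, and treat other failing branches likewise. These last two steps do most to protect your result. How often other links are wrong is not established, so rely on reading your own file.

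Fourth, join your table to direct annotations for the remaining terms. Inherited annotations could bring the receptors straight back. Preserve proteins that qualify independently through a valid term.

Fifth, summarize the group by family, domain and other functions, following up anything unexpected. Gria2 and Grin1 should be missing. Slc1a2 and Slc17a7, which really move glutamate, should still be there if you detected them.

Sixth, cross-check with several sequence-based representations. For each, standardize the features, keep enough principal components for 95% of the variance, and run an Isolation Forest. Read up on proteins flagged by at least half. Do not delete them automatically, and do not take an absence of flags as clearance, since receptor subunits may form their own cluster.

You can then sum abundance for each animal and compare the age groups.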